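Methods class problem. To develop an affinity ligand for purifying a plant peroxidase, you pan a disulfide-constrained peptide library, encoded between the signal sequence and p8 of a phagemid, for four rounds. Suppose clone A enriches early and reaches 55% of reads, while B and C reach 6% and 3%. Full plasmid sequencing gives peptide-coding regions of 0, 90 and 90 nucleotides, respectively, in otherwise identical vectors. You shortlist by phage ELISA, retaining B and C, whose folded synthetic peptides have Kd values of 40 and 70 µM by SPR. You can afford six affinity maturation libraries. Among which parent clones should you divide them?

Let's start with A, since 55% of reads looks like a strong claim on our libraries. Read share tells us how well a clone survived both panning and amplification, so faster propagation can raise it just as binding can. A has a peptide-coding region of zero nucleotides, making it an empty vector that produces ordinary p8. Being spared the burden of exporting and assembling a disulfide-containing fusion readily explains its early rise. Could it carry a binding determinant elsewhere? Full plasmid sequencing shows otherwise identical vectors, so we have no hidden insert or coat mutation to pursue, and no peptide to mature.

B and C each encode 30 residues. With A set aside, they account for 6 and 3 of the remaining 45 percentage points, or about 13% and 7%. Those shares say little in a pool where an empty vector can come first, so we should ask what direct evidence we have that the peptides bind.

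ELISA alone would leave room for doubt, because multivalent phage can flatter a feeble interaction and a peroxidase target could develop the detection substrate itself. But both folded synthetic peptides bind by SPR, which involves neither phage nor enzymatic colour. They also evidently work away from the coat protein, as they must on a purification resin. Affinities of 40 and 70 µM are weak, and improving them is what the libraries are for.

Should we back B alone? Its lead is less than twofold, about 0.3 kcal/mol, which one useful substitution could overturn. It doesn't tell us which sequence has more room to improve, and keeping both protects us against a dead end. We make three libraries from B, three from C and none from A.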